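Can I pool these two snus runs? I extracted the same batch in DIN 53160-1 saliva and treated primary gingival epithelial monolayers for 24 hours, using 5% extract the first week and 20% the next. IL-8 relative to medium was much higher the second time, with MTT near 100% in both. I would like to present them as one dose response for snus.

Such numbers arise from two exposures, snus and saliva, and you quadrupled both. That protein-free recipe alone can increase IL-8 across your range, up to around 15-fold, leaving MTT untouched. Donor evidence is sparse, so before pooling, measure blanks at 1, 2.5, 5, 10 and 20% against medium. Use the highest level inside a predefined tolerance for every snus dose, and report extract divided by blank. Should all levels fail, consider 3D tissue, which lacks a consistent IL-8 rise. Recheck blanks whenever the recipe, cytokine or model changes, because the background changes too.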